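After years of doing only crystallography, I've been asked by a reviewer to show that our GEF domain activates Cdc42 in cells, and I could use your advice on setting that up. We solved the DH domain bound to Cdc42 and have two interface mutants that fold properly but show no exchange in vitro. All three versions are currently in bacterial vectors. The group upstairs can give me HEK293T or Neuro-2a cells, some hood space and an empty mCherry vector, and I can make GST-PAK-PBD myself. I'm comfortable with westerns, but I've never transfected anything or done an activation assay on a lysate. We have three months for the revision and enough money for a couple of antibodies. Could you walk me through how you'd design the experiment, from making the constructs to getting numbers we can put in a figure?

Use HEK293T cells, which transfect easily, and pull down endogenous active Cdc42. Clone all three versions into the mCherry vector, with empty vector as baseline. Buy Cdc42 and mCherry antibodies.

Transfect 70% confluent 10 cm dishes with 8 µg DNA and 24 µg PEI. Next day, check fluorescence and serum-starve for four hours.

Lyse in ice-cold Tris-buffered saline with 1% NP-40, 10 mM magnesium chloride and protease inhibitors. Work quickly, because Cdc42 hydrolyses GTP. Spin briefly, save 3% as input, rotate with 20 µg bead-bound GST-PAK-PBD for 45 minutes at 4°C, wash three times and blot.

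Plot pulldown/input Cdc42 relative to vector for four independent experiments, showing comparable GEF expression. Practise first on GDP- and GTPγS-loaded lysates. If the signal is weak, cotransfect tagged wild-type Cdc42.

Even dead DH domains can raise active Cdc42, apparently by freeing endogenous GEFs from inhibition by myosin II. This may not hold in your cells, so check mutants against vector early, and attribute only wild type's excess over the mutants to exchange.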